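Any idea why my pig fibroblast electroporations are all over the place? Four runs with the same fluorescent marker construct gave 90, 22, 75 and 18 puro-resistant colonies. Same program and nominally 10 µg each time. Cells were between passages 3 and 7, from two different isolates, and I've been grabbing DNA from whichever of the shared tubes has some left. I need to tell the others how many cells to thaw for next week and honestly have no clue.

Your counts look like two groups, about 80 and about 20, which hints at one factor switching between runs. My first guess is the isolate, since primary fibroblasts vary widely in transfection and cloning efficiency. The shared DNA is a close second, as tubes can differ in concentration, endotoxin and whether they were linearized. Passage comes third. See whether your notes match the two good runs to any of these.

For next week, plan on 18 colonies per electroporation at your usual cell number. Divide the colonies you need by 18 and add about half again, so 60 colonies means five electroporations' worth of cells. Allow extra if you need expanded clones, because half or more may senesce or not express. Have them thaw three or four days ahead.

Use the better isolate if you can identify it, at passage 3 or 4 and 70 to 80% confluence. Set aside your own endotoxin-free DNA prep, measured by fluorometer and checked on a gel.

If the notes don't settle it, run both isolates with that prep at matched passage, check fluorescence at 48 hours, and plate 200 cells without puro. Low fluorescence points to delivery, while few drug-free colonies points to cell health. If both isolates do well, the tubes or later passages were probably responsible.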